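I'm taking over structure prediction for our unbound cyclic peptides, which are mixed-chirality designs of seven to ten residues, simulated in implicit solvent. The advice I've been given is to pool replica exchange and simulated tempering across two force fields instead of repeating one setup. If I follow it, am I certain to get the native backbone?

No, but I can expect a near-native backbone for most of them, typically around 1 Å RMSD from experiment. Pooling dilutes wrong basins because they tend to differ from one protocol to the next. A wrong basin that turns up in several can still come first.

Repetition would give me less. For these molecules, reruns of a protocol agree more closely than different protocols do, and their shared answer can be non-native. The closed ring couples its torsions, and runs stuck behind a common barrier can look converged. Pooling gets me roughly the accuracy of the best protocol without my having to know which it is, for less than the price of one explicit-solvent run.

So I need two replica-exchange calculations per peptide, one with Amber96 and one with Amber14SB, both using OBC. Each has eight replicas between 300 and 455.5 K, runs for 1 μs per replica, and attempts exchanges every 1 ps. I also need two 10 μs simulated tempering calculations, Amber96 with OBC and Amber14SB with GBN2, each using eight temperatures between 300 and 500 K and exchanges every 6 ps.

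For the analysis, I'll throw away the first 10%, extract the 300 K frames, and join equal numbers from all four so that none outvotes the others. Then I'll align them, keep the backbone principal components accounting for 80% of the variance, and cluster with HDBSCAN.

When a cluster looks doubtful, I'll repeat the run that produced it with a higher temperature ceiling and nothing else changed, before accusing the solvent. Heat helps a ring cross barriers but doesn't correct an equilibrium bias. A 300 K population that falls by much more than the variation among repeats therefore indicates a trap, while one that holds leaves the reason unresolved.

I'll make the four-protocol set our default and deliver the largest cluster's centroid as each peptide's prediction.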